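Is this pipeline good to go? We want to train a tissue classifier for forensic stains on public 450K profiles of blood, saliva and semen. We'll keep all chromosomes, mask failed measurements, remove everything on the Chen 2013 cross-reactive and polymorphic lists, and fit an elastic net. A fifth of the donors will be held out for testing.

**Best answer:** You're trusting one ready-made screen across the entire feature set. If its coverage is patchy, features in the gaps get through unexamined, while plentiful removals elsewhere make the step look successful.

Your gap is the sex chromosomes. They appear in Chen's cross-reactive list but are absent from the polymorphic one, probably because of the variant database version. The model could therefore select an X marker whose signal depends partly on genotype, and perform worse in populations with different allele frequencies. Held-out donors from the same sources might not reveal that.

Make one change before training. Tabulate both lists by chromosome, since array-wide losses can't tell you X losses, and substitute a recent polymorphism annotation with verified X entries. With minor allele frequency above 1%, look for roughly 150–180 flagged on X. A Y count between zero and nine is normal.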